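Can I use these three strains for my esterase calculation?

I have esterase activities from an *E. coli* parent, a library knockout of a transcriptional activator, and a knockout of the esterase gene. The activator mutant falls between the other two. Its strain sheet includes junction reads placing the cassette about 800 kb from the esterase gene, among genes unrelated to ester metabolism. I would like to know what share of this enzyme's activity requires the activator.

Best answer: A knockout's phenotype reflects all the DNA removed, whatever name is on the tube. When a regulator deletion extends into the target gene or its promoter, lost activity can masquerade as lost activation, and the deletion must be rebuilt. Your junction reads already place this deletion far from anything relevant to the assay, so use the strains you have.

Divide (parent − activator knockout) by (parent − esterase knockout). That gives the share requiring the activator, directly or indirectly, assuming that background hydrolysis is equal across the strains.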